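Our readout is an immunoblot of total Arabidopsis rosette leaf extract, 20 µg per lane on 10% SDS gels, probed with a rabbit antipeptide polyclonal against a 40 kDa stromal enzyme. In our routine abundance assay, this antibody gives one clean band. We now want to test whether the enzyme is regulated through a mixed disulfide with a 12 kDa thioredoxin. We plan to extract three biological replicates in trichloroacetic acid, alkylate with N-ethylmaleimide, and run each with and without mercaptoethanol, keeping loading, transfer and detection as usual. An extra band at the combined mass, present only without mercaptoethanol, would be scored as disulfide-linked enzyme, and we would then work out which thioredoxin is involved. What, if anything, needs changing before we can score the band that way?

Your scoring needs the linkage to survive extraction, the antibody to recognise the linked enzyme, and the blot to report faithfully at the combined mass. Acid quenching followed by N-ethylmaleimide addresses the first by suppressing thiol exchange. Recognition of a linear peptide should survive the linkage unless the epitope includes or adjoins a modified cysteine, and your alkylated monomer will show whether alkylation itself is tolerated.

That leaves the blot. Your clean routine band shows that detection works at 40 kDa, but the adduct should run near 52 kDa. In total leaf extract, that is almost exactly where the Rubisco large subunit runs, at roughly 53 kDa. It probably makes up a fifth to a third of your protein, or about 4 to 7 µg per lane, whereas the adduct would be a small fraction of a much scarcer enzyme.

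That much protein can displace and distort neighbouring bands, compete for membrane binding and hinder antibody access. The empty space on your routine blots is no reassurance, since a masked region also looks empty. A real adduct could therefore vanish or be pushed to a misleading mass.

The mercaptoethanol comparison does not solve this. It argues against simple cross-reaction, but Rubisco is present in both lanes, and its own disulfide-linked forms can change the local background on reduction. Replicates would repeat the same interference. Loading more adds more Rubisco, and a different gel percentage is unlikely to separate such similar masses reliably. The usual depletion methods are designed for native extracts, so they fit poorly with your acid quench.

I would therefore keep the extraction and alkylation, but separate the enzyme from Rubisco before the gel. Dilute the SDS-solubilised, alkylated sample into nonionic detergent and immunoprecipitate, using covalently coupled antibody and a light-chain-specific secondary so that IgG heavy chain does not create a new band near 50 kDa. Elute without reductant, then split the eluate for your paired lanes. Carry a preimmune IgG pull-down alongside to reveal nonspecific carryover.

A band near 52 kDa that is specific to your antibody's pull-down and disappears on reduction can then be scored as disulfide-linked enzyme, with thioredoxin remaining the candidate partner until you identify it.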